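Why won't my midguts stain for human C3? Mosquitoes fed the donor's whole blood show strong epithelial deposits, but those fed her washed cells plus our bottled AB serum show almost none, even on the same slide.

Your AB serum most likely lacks active complement. Bottled serum is often heat-inactivated, and even untreated culture-grade serum loses activity through processing and storage. Check the label, then feed her washed cells at about 40% hematocrit with each of these:

- Her fresh serum should restore staining. Clot it for 30 to 60 minutes, spin cold and keep it on ice.
- The same serum heated at 56°C for 30 minutes should lose staining.
- The bottled serum should stay weak.

If so, switch to fresh or complement-preserved serum, stored in single-use aliquots at minus 80°C. If fresh serum also fails, look for EDTA or citrate carryover, or too much residual wash buffer. Warm meals just before feeding and dissect at matched times, since complement activity fades quickly in the gut.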